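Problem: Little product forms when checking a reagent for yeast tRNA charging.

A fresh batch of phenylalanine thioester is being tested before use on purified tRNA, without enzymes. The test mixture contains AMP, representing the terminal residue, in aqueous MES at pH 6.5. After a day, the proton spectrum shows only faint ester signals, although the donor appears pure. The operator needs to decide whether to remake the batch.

Retest with adenosine before rejecting it. AMP's phosphate monoester inhibits diol acylation, probably by making the hydroxyls less acidic. The terminal residue of tRNA carries a diester, whose reactivity the nucleoside matches better.

Incubate 2–20 mM adenosine with 200 mM thioester in 0.5 M MES, pH 6.5, for a day at room temperature. Leave the scarcely reactive 5′-OH unprotected. Report the 2′-, 3′- and bis-esters as their combined share of total H1′ area. Because laboratories report mixed outcomes, keep AMP alongside and verify on the tRNA, whose overhang can alter yields.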